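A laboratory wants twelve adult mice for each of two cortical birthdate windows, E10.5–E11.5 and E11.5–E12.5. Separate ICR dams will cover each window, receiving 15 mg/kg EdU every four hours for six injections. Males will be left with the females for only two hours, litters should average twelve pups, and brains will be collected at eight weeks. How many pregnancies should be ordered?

Uncertain embryonic age is the usual worry, but a two-hour mating period fixes it closely enough for day-long windows.

The calculation depends more on an unstated assumption, that one intensive treatment leaves the same share of survivors at two stages of development. Tolerance can change as embryos develop, and a regimen designed only for thorough labeling carries no assurance that they will be born alive and reared.

Here the two groups fare very differently. Six injections during E10.5–E11.5 allow roughly 60% of pups to reach adulthood, or about seven from a litter of twelve. During E11.5–E12.5, almost all are stillborn or abandoned. The reason is unknown. An order based on litter size would leave the later group nearly empty, and extra dams would mostly add dead litters.

The schedule must therefore be chosen for survival before the order is calculated. For the later window, give four injections of 15 mg/kg at six-hour intervals, which produces viable pups and about five times the labeling of one pulse. Because no reliable survival figure exists for this schedule, take pilot litters through delivery and nursing, and record the losses. Divide twelve by the survivors per pregnancy to obtain the minimum order. For the earlier window, keep six injections and allow for 40% loss, which makes two pregnancies the bare minimum. Increase both orders as needed for independent litters.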